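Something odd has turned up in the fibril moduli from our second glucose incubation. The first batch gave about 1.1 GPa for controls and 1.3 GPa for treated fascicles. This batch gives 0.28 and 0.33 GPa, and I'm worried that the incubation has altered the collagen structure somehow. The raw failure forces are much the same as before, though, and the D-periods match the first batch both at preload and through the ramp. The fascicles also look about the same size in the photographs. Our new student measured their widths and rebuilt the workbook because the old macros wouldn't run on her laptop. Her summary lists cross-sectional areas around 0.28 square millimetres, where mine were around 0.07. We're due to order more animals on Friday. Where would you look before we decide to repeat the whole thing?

Look at the area formula in the new workbook, because it is almost certainly using diameter as radius. That makes the area four times too large and the modulus four times too small. A fascicle 0.30 mm wide has an area of 0.071 square millimetres, but entering 0.30 as the radius gives 0.283. Correcting by four brings your moduli to 1.12 and 1.32 GPa, matching the first batch. With unchanged failure forces and D-periods, nothing here suggests the second incubation behaved differently.

The cell should calculate π times width squared, divided by four. If it does, check her raw widths. Values near 0.6 mm would point to the image calibration, such as the wrong objective or camera binning, so remeasure a few fascicles from both batches against their scale bars.

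Then run one first-batch specimen through her workbook from the raw data and confirm that it reproduces your area, stress, strain and modulus. Do it together and keep that specimen as a test for future versions, since it will also catch anything else lost when the macros were replaced.

Once it agrees, recalculate everything that depends on area, including failure stress. I wouldn't order animals for a repeat on account of this.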